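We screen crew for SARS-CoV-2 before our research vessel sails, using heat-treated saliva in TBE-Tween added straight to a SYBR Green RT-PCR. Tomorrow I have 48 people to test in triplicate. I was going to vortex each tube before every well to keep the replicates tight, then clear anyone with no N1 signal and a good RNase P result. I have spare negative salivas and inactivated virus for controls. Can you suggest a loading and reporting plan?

Load all three wells from an undisturbed tube. Vortexing can make an infected person read negative, most likely because suspended saliva solids inhibit the reaction.

After the 30 minutes at 95 °C, cool the samples and mix in an equal volume of 2× TBE-Tween. Rack them upright at room temperature and wait at least five minutes. For each well, add 5 µL of supernatant to 15 µL of master mix. If you stir up sediment, let it sink again.

Not every laboratory sees a gain, so try this today. Spike a few dozen separate negative salivas to roughly a million copies per mL before heating, and compare Ct values and detection between vortexed and settled replicates.

Change your clearance rule too. Even settled saliva sometimes suppresses N1 while RNase P looks normal. Run a separately spiked aliquot for each crew member to test for that. Anyone whose spike fails, or who has symptoms or a recent exposure, needs an extracted test or a swab before boarding. Do not count on further dilution to resolve it.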